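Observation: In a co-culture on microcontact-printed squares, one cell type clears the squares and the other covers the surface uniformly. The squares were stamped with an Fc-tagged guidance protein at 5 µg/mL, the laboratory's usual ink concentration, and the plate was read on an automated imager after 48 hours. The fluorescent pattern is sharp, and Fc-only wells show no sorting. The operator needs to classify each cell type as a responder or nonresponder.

Such images arise either when the uniform cells ignore the cue or when the print carries enough protein to repel one type but too little to hold the other. Trapping can need more protein than repulsion, so cleared squares cannot settle which explanation applies.

Remedy: Before entering "nonresponder", print at 25 µg/mL or more alongside 5 µg/mL. Check that the stronger ink really deposits more protein. Include Fc-only prints matched to each dose in molarity and any clustering antibody.

Scoring: Have the imager report cells per unit area on and off the squares for each type, since pooled counts can conceal opposite behaviors. Compute D_on/(D_on + D_off). A rise above 0.5, with controls remaining near 0.5, indicates accumulation. Track live cells before describing it as stopping.

If nothing changes: Stain for a downstream signal. A difference between cells on and off the squares is a reason to go higher still.

Limits: Fivefold is a lightly tested starting point. Any threshold on your surface must be found by titration.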